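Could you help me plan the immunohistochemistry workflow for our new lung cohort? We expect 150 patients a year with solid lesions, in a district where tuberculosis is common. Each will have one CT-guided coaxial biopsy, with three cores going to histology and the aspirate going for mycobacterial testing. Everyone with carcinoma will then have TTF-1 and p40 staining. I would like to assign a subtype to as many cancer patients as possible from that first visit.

Reserve part of every aspirate in formalin for a paraffin cell block. Under your current plan, patients whose cores miss the tumor never reach staining. A block is weaker alone, but it finds different cancers and may recover around half of those patients. It can also supply sections when cores are scant.

**Collection.** Fix the cores in 10% formalin, then draw the aspirate straight through the introducer into a 10 mL syringe before removal. No further puncture is required.

**Allocation.** Settle minimum volumes with both laboratories. Keep the culture and tuberculosis PCR portions sterile and unfixed, and fix what remains immediately. Waiting for the core report is too late.

**Staining.** Accept malignancy from either specimen, and run TTF-1 and p40 on whichever holds adequate tumor, once your laboratory has validated them on blocks. Refer suspicious negative cases for further investigation, including those with tuberculosis.

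**Review.** The expected gain comes from retrospective experience at one center. Record the specimens separately and calculate block-only cancers divided by all confirmed cancers, counting inadequate samples as misses.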